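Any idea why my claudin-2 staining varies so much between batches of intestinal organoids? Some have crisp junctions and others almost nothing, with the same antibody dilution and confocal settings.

Most likely your batches differ in differentiation state. Claudin-2 is concentrated in crypt cells and falls as they mature, so some of that variation may be real. In order of likelihood, I'd consider:

1. Culture state. Organoid age, crowding and Wnt or R-spondin activity all shift the proportion of crypt cells. Fix on the same day after splitting and at the same interval after feeding, match seeding density and passage range, and use one tested lot of conditioned medium.

2. Fixation. Claudin epitopes are easily masked by PFA, so modest timing differences matter. Use fresh 4% PFA for a timed 20 minutes at room temperature, and compare it with methanol at -20°C for 10 minutes, which often gives crisper junctions but can collapse organoids and quench fluorescent proteins.

3. Antibody access. Leftover Matrigel impedes staining, and the junctions face the lumen. Remove the gel with cold recovery solution for 30 to 60 minutes, permeabilize PFA-fixed samples in 0.5% Triton for 30 minutes, and leave the primary on overnight or longer at 4°C with rocking. Compare similarly sized organoids at similar imaging depths.

The quickest way to separate these is to stain a good and a bad batch side by side, adding ZO-1 and Ki67. Crisp ZO-1 with little claudin-2 and little Ki67 points to differentiation. If ZO-1 is poor too, suspect processing or access. If both controls look good, suspect claudin-2 masking and try the methanol.

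Save a well from each batch for CLDN2 and LGR5 qPCR, or a claudin-2 western. If expression is steady while staining varies, the problem is technical. Should whole mounts remain erratic, switch to paraffin sections with heat retrieval, putting several batches on one slide alongside normal intestine, where the crypts provide a positive control.

Also, coat tips and tubes with 1% BSA, since organoids stick to plastic and you can lose much of a batch during washes.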